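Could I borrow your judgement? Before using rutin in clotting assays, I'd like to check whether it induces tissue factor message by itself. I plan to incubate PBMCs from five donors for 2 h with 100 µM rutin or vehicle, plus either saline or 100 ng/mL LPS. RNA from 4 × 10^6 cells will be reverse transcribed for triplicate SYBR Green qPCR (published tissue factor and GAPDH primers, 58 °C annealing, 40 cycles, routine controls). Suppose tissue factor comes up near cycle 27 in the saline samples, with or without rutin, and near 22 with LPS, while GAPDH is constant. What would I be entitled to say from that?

Let me start with the size of the shift. With GAPDH constant, going from cycle 27 to 22 is five doublings, or roughly 30-fold more tissue factor message if amplification is efficient. So the cells can respond within two hours and the assay can see it. Against that, rutin leaves the saline samples where they were.

SYBR Green reports any double-stranded product, so could cycle 27 be a primer-dimer floor that hides a small induction? The dimers would have to come up about that early, whereas with working primers they usually appear in the mid-thirties or later, if at all. A product seven or eight cycles behind would contribute around one percent or less. Dimers at 27 would also be obvious in your routine no-template wells and melt curves, and they wouldn't explain a shift that follows LPS. A baseline of 27 is quite reasonable for a little real message in freshly handled PBMCs, so I would take the numbers at face value.

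I'd calculate the rutin-to-vehicle ΔΔCt within each donor and report the mean and confidence interval for the five donors, which shows how small an effect you can exclude.

You would be entitled to say that 100 µM rutin alone did not detectably induce tissue factor mRNA in PBMCs at two hours, under conditions in which LPS raised it roughly 30-fold.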